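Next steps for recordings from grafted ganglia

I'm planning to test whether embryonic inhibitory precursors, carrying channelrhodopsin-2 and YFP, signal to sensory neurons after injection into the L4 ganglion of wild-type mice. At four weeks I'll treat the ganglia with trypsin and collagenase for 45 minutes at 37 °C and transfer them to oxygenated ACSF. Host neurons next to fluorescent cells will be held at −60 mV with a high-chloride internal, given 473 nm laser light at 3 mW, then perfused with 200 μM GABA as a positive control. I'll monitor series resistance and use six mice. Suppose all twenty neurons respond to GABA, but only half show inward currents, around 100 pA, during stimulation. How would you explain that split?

Let's draw the chain we need. Light opens channelrhodopsin in a grafted cell, that cell releases transmitter, and receptors on the host neuron open. With high chloride inside at −60 mV, GABA-A activation gives an inward current, so the direction fits. All twenty neurons respond to applied GABA, which tells us that the silent ten have working receptors and usable recordings.

Could the laser produce the current by itself? The wild-type host neurons have no opsin, and a few milliwatts of blue light in a perfused bath should cause only slight warming, roughly a degree or less for brief pulses. That is unlikely to generate 100 pA at this holding potential. Light striking the electrode wire can produce an artefact, but with similar illumination we would expect it in most recordings. The ten silent neurons received the same light, which argues against both explanations.

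We should also consider the enzymes. Forty-five minutes of digestion could loosen contacts or damage fine graft processes, turning some connected pairs into silent ones. That could lower the responding fraction, but it would not readily create light-locked currents, and the GABA responses show that receptors survived.

So we look to the supply of transmitter. A fluorescent neighbour is not necessarily a functional partner. Grafted cells vary in maturity, opsin expression and where their release sites lie, and satellite glia wrap each sensory soma and take up GABA. Bath application at 200 μM overcomes those limitations, whereas local release may not.

The likeliest explanation is that about half the sampled neurons lie within effective reach of a graft cell that releases GABA, while the rest receive too little to detect. We can read this as functional graft-to-host signalling, without assuming true synapses or exactly 50% coupling in the animal. The next step is reversible block with gabazine or bicuculline to confirm that the currents are GABA-A mediated.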